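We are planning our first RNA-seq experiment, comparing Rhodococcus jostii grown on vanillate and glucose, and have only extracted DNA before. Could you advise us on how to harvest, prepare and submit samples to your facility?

I'd plan on four independent cultures per substrate and do one practice extraction first. The main differences from DNA work are that transcripts change within minutes and RNA degrades easily, so work quickly with RNase-free tubes, filter tips and gloves.

1. Grow both sets in the same minimal medium at 30 °C, with precultures adapted to each substrate. Run growth curves so you can harvest both in mid-exponential phase, even if that means different times.
2. Mix about 5 mL of culture directly with two volumes of RNAprotect Bacteria. Leave for five minutes at room temperature, pellet, drain and store at −80 °C. Freeze a spare pellet from every flask. A brief spin followed by liquid nitrogen also works if you can be quick, but won't protect transcripts during a warm digestion.
3. Rhodococcus resists chemical lysis, so digest its wall first. Incubate about 10 mg of RNAprotect-treated cells in 100 µL of 40 mg/mL lysozyme at 37 °C for one hour, without detergent, then add your RNA kit's lysis buffer. This is less established for RNA-seq than for qPCR, so check the practice sample's RIN. If it falls short, try 0.1 mm zirconia beads in lysis buffer for three 45-second bursts at about 6 m/s, icing between them. Avoid large steel beads, which tend to give degraded RNA.
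4. Purify on a column such as RNeasy, including both conditions in each batch. After bead beating, TRIzol is an alternative if yields are poor or you want small RNAs, but it can recover RNA poorly after lysozyme.
5. Treat with DNase, clean up and elute in RNase-free water. A 16S qPCR without reverse transcription will reveal remaining DNA.
6. Quantify by Qubit. Good targets are at least 500 ng at 25 ng/µL or more, A260/280 near 2.0, A260/230 above 1.8 and a RIN of at least 7. Set aside 5 µL for QC to avoid thawing the main tube.
7. Ship clearly labeled tubes overnight on plenty of dry ice, early in the week. Include a sheet listing condition, replicate, extraction batch, concentration, volume and reference genome.

Request stranded libraries with bacterial rRNA depletion suitable for high-GC organisms, since poly(A) selection will not work. About 10 million reads per sample is usually enough for differential expression. Please confirm our current input requirements when booking, and send the practice sample's QC results before growing the full set.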